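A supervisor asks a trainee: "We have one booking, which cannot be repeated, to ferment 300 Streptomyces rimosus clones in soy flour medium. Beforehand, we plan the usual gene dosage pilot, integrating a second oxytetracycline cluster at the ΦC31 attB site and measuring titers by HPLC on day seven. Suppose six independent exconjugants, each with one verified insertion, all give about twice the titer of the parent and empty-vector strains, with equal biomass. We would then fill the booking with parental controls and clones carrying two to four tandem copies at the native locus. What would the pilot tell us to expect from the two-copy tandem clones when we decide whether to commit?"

The pilot adds a cluster at attB, whereas the booking tests clusters repeated at the native locus. The prediction therefore depends on whether copy number alone explains the doubling.

Integration interrupts the gene containing attB and introduces a backbone and resistance marker, any of which could alter antibiotic production. However, the empty-vector strain shares these changes and performs like the parent. Six independent exconjugants make a lucky mutation implausible, verified single insertions exclude hidden extra copies, and equal biomass excludes simply having more cells. The added cluster is responsible, and the host can supply enough precursors and resistance for twice the titer under the pilot conditions.

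Integration also gives the cluster a new neighborhood. The attB site lies in the core of the linear chromosome, while the native oxytetracycline cluster lies in an arm. These regions can differ in chromosome folding, transcriptional activity and effective copy number during replication. A doubling is most simply explained by two equally productive copies, but it also fits an unusually active copy at attB whose output is capped by precursor supply. In that case, a second native copy could add much less, though labs' results differ on whether relocating a cluster raises titer. The empty vector cannot distinguish these explanations, and all six exconjugants share the same position.

Tandem construction has a further consequence of its own. It places long direct repeats side by side in a region already prone to deletion and amplification. Recombination could return part of a culture to one copy during seed growth and fermentation, a risk the pilot does not test.

The pilot thus makes an increase plausible, but twofold remains a working guess for the tandem clones, and relying on it would put an unrepeatable booking at avoidable risk. Since those clones must be built anyway, commitment should wait until a few two-copy tandem clones have been compared with the parent in soy flour flasks, with both titer and retained copy number measured on day seven.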